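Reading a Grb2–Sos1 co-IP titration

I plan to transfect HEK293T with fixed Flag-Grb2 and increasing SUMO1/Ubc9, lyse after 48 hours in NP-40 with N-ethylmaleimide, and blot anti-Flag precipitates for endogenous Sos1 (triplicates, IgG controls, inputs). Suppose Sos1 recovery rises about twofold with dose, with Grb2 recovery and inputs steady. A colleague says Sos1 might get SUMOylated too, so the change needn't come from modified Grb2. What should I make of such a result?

My blot measures how much Sos1 stays with Flag-Grb2 through the washes. Steady inputs and bait recovery, with clean IgG lanes, make a twofold rise good evidence of increased association, but the pull-down collects modified and unmodified Grb2 alike.

Could modified Sos1 explain it? SUMO1 and Ubc9 act throughout the cell, so I take the suggestion seriously. However, if SUMO on Sos1 directly caused the extra binding, about half the recovered Sos1 at the top dose should carry it. N-ethylmaleimide preserves conjugates, so a low-percentage gel should show a substantial band or smear roughly 15 to 20 kDa or more above normal Sos1. If the increase lies in the ordinary band, that explanation is unlikely.

I also wonder whether I would see this rise with no Grb2 modification at all. Altered signalling could do it, for instance by reducing the ERK feedback phosphorylation that weakens Sos1 binding. I have no particular evidence for that, and modified Grb2 is a reasonable candidate, although a small modified fraction would have to bind considerably better to double recovery.

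I would conclude that boosting SUMOylation increases Grb2–Sos1 association about twofold, and that SUMOylated Sos1 is an unlikely cause unless the extra Sos1 is shifted. Before assigning the effect specifically to modified Grb2, I would confirm its conjugation and repeat the titration with an acceptor lysine-to-arginine mutant that retains basal binding. Losing the rise would support that mechanism, while keeping it would point elsewhere.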